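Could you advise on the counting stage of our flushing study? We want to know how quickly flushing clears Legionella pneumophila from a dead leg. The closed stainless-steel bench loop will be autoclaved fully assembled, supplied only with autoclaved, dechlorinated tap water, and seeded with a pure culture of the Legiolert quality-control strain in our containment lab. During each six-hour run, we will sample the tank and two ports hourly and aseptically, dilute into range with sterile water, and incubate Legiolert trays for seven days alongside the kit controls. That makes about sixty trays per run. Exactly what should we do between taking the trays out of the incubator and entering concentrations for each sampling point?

We should think about what, other than Legionella from the loop, could turn a well brown or cloudy. In building water, other bacteria occasionally do so, which can justify confirming wells by subculture. Here we have a closed loop autoclaved after assembly, sterile feed and diluent, aseptic sampling and a pure inoculum. There is no credible source of competing organisms beyond an accident, and our strain is the very one used to show that the kit works. Confirming wells from sixty trays would buy us almost nothing.

Then we can ask what would leave wells blank and make flushing look better than it is. Residual disinfectant could, but the water is dechlorinated. A bad reagent lot or failed incubation would show in the positive control. Cells might lose culturability, but Legionella survives well in tap water, so substantial loss over six hours is unlikely. Cells attached to the steel will go uncounted, although that does not make our water concentrations wrong.

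That leaves ordinary reading and arithmetic. Either brown colour or turbidity counts as positive, and the table gives organisms per tray, so we need the volume of original sample that each tray received. Completely positive or negative trays give limits rather than point estimates.

At seven days, we check the kit controls, then count large and small wells showing any brown colour or turbidity beyond the negative control. We look up the Legiolert MPN, divide by the millilitres of original sample in the tray, and enter MPN per mL by location and time. All-negative and all-positive trays go in as below and above their limits. We can confidently enter these without confirmation.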